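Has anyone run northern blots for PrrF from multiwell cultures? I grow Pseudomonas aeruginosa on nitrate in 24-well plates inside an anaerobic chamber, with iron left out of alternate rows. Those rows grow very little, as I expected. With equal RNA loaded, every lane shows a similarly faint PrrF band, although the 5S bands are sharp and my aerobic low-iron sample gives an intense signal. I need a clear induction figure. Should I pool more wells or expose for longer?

Your aerobic lane shows that the probe works, so the faint bands are probably real. Without iron, nitrate-respiring P. aeruginosa all but stops growing and makes little extra PrrF or pvdS, however you detect them. Sparse wells, or even a low cellular iron reading, cannot show that the response is on. Stripping out more iron is unlikely to help.

Instead, fill every well with metal-replete medium, including 5 µM Fe(II) and 1 mM calcium. Dose the test rows with 10 µM calprotectin, which uses calcium to grip Fe(II) tightly, and give the others the same volume of buffer. Seed at OD600 0.05 from an iron-fed culture and extract after roughly 8 hours at 37°C. Plastic should be a minor concern inside your chamber.

Treated cells should multiply and strongly induce both transcripts. This has not held uniformly across labs, so first blot a 0, 10, and 20 µM series and plate for viable counts. Also assay znuA and mntH2, since the protein withholds zinc and manganese as well.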